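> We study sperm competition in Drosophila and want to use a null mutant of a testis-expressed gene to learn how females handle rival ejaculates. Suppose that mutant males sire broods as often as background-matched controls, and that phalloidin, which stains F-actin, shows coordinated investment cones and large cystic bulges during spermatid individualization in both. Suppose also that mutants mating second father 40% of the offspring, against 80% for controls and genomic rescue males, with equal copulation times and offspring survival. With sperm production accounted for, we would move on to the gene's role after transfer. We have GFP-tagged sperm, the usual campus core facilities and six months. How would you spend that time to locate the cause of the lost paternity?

Let's see what could produce that 40% before we commit six months to the female. Genetic background is unlikely given the rescue, and equal copulation times and offspring survival argue against shortened matings or dying progeny. I believe the competitive defect.

But is production really accounted for? Siring a brood takes relatively few good sperm, so a male could lose much of his output and pass that test, then do badly against a rival. The phalloidin sounds more reassuring, yet it shows the actin machinery travelling together, and the bulges show it collecting cytoplasm. Neither shows that each spermatid left behind is wrapped in its own membrane, with an intact axoneme and mitochondrial derivatives. Cones could advance normally while leaving sperm fused or damaged. That is only a possibility, but it fits every observation, and we could mistake its consequences for rejection by the female.

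Would GFP alone settle it? It lets us count sperm, but it cannot resolve the membranes between tightly packed tails, and normal numbers could hide faulty cells. Transmission electron microscopy can resolve them, and a campus core should manage it routinely.

So I'd spend the first six to eight weeks on the finished sperm, comparing mutant, control and rescue males blind. Have the core section mature cysts that the cones have already passed, and score how many of the expected 64 tails are intact and separately enclosed, treating males as the replicates. Meanwhile, count GFP sperm in seminal vesicles and in females frozen immediately after the second mating, using unlabelled first males so that we know whose sperm we see.

If structure or supply is abnormal, the remaining months go to finding when that defect arises in the male. If both are normal, they go to following storage, displacement and ejection in the female until the genotypes diverge.

I can't confidently call which result you'll get, although a testis-expressed gene makes me lean toward a defect before transfer. I am sure it hasn't been excluded, so book the electron microscope first.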